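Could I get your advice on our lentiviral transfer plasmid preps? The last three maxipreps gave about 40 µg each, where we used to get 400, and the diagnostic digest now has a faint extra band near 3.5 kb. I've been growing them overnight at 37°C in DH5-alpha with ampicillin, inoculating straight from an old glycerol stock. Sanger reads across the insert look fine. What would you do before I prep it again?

I'd retransform into Stbl3 or NEB Stable, using an early, good prep if you have one. The likeliest problem is recombination between the LTRs, leaving a small backbone plasmid that insert reads would miss. An old stock and ampicillin breakdown also let plasmid-free cells take over, which could explain the yield.

Grow at 30°C with 100 µg/ml carbenicillin and miniprep four to six small colonies. Digest them alongside the suspect prep, and confirm a clean one by whole-plasmid sequencing.

Make a new glycerol stock from that clone, and start each maxi from a freshly streaked colony, allowing about 20 hours at 30°C. With Stbl3, include the kit's endonuclease wash if it has one. If a clean clone still yields poorly, try a fresh kit and check that you aren't overloading the lysis.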